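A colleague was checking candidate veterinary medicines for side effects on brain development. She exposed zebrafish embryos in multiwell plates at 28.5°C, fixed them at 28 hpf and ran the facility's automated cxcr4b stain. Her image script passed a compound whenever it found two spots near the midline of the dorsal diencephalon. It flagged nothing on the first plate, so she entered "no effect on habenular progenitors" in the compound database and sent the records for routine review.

These entries could clear a compound that abolishes dorsal habenular progenitors altogether. The script is mostly detecting pineal projection neurons, which express cxcr4b on both sides of the midline and can be spared when the habenulae fail. At 28 hpf, untreated embryos have either no habenular signal or a few labelled cells on the left, so there is almost nothing for a compound to remove.

The records should be amended to "epithalamic signal retained, probably pineal; habenular outcome undetermined", and the assay rerun as follows.

1. Move fixation to about 36 hpf, when habenular expression is strong. This is the most important change. Match embryos by developmental stage if a compound slows growth, and accept a plate only when essentially all vehicle controls have habenular signal.
2. Replace spot counting with anatomical scoring. Collect dorsal confocal sections of fluorescent cxcr4b, HuC/D immunostaining and a nuclear dye. Mask the pineal, then assess the left and right habenulae individually. HuC/D alone cannot define the mask, because both structures contain labelled neurons.
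3. Keep parallel wells until 48 hpf and stain for brn3a to detect post-mitotic habenular neurons. Exclude the nearby tectum.
4. Where signal falls, use the nuclei to decide whether the territory has shrunk or its cells are dimmer. Inspect pax6a, neurog1 and neurod4 in that same territory, as expression elsewhere would swamp a local loss.
5. Check retinal cxcr4b, tectal brn3a and pineal HuC/D. If they persist, failed staining or a general block to neurogenesis is unlikely. Some compounds may also affect the pineal.

Flag loss of both habenular markers as a probable early defect, and normal cxcr4b with low brn3a as a probable later one. Further stages and assays are needed to separate failed specification, delay and cell death. The timings rest on limited evidence, so verify them in the facility's stock. A pass says nothing about the ventral habenula, which has separate progenitors.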